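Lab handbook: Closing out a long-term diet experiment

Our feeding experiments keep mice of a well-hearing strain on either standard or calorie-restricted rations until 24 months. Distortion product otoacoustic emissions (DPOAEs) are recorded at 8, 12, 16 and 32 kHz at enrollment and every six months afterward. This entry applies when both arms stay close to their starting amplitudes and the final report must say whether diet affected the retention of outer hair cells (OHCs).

Base the diet comparison on cell counts. Emissions can remain nearly youthful where roughly half to three quarters of OHCs have disappeared, so matching recordings could conceal heavy loss in either arm or both.

1. Bank cochleae from young, middle-aged and old mice, using recorded ears where possible. The middle group matters because apical loss can appear by ten months.
2. Stain whole mounts with phalloidin and an antibody to myosin VI. The first shows actin-rich bundles and cell borders, while the second identifies hair cells.
3. Image from apex to base, covering every reported frequency place and logging distance from the apex. Take the most care here. Loss can start apically, making low and middle frequencies especially misleading, and an intact base cannot vouch for them.
4. Tally inner and outer hair cells separately per 100 micrometers, because inner cells can persist while outer cells vanish. Add fields where loss is patchy.
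5. For each arm and place, compute percent survival as 100 × old density / mean young density. Use young mice of the same strain, since strains start with different densities.
6. Set survival beside amplitude change at each frequency. When they conflict, recheck the frequency map and adjacent fields, but keep confirmed low counts. Survivors or more basal cells may be sustaining the signal, although the explanation is unsettled. Scanning electron microscopy shows the remaining bundles, and quieter tones at the final recording may expose deficits.

If tissue is unavailable, report maintained amplitudes at the tested levels and state that survival was unmeasured and extensive loss remains possible. Avoid "locally preserved OHC function," which implies a healthy population.

The loss range above rests on males of one strain and may not apply to other species or acute injury. Never convert decibels into cell numbers. Even a falling emission can come from living cells that work poorly.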